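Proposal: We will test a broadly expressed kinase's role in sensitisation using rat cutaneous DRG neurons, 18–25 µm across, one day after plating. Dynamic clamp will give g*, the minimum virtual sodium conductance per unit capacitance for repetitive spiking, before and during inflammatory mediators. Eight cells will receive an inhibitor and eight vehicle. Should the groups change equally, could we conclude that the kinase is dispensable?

Review: The design looks for prevention of a change without establishing how large that change will be. When subjects begin close to where a stimulus would take them, even the controls barely move, and a perfect blocker has almost nothing to prevent.

Neurons this small are already near their tipping point. Mediators take their g* from about 0.15 to 0.10 nS/pF, a step easily lost in scatter. Equal changes would therefore be likely whether or not the inhibitor worked, and the applicants could dismiss a kinase that matters.

I ask them to use somata above 30 µm, which start higher, finish at a similar value and give about four times the absolute shift. These should spike transiently at baseline and convert with added conductance. In each condition, reset to −65 mV and raise the conductance, rechecking rheobase, until a two-second rheobasic step evokes more than three spikes. Score cells that fire repetitively with mediators alone as zero, and compare absolute falls, accounting for baseline. Even then, eight cells per group can detect only about 70% block or more. Detecting half block needs roughly 15–26 per group, to be confirmed by a vehicle pilot.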